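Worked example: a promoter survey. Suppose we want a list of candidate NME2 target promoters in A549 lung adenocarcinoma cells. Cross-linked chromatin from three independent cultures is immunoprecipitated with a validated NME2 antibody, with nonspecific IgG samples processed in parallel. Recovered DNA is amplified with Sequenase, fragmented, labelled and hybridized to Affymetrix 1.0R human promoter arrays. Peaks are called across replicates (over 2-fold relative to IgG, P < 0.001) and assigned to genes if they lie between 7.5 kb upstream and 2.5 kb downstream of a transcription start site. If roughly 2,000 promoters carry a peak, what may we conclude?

Let's follow the material through and ask what else each step does. Formaldehyde fixes proteins to other proteins as well as to DNA, so we can recover a promoter where NME2 is held by a partner. Shearing releases open chromatin more readily, while beads, tubes and antibody surfaces retain some chromatin nonspecifically. Our IgG samples share those steps and the washes, and antibody validation makes a wrong target unlikely. Some highly active promoters may still be overrepresented, but that qualifies individual entries without undermining a candidate list.

Next we reverse the cross-links, purify the DNA and amplify it. Sequenase priming and subsequent amplification favour some sequences, especially with scarce template. Fragmentation and labelling affect signal strength, and array probes differ in GC content and cross-hybridization. Could these invent our peaks? Sequence-dependent biases act on both NME2 and IgG samples, so they largely cancel in the ratio. Random amplification jackpots do not cancel, but they would have to produce over twofold enrichment at the same place across independent cultures. That is unlikely to happen on this scale.

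Then we have the threshold. With roughly 25,000 promoters, one test each at P < 0.001 would give about 25 chance calls. Each promoter contains many windows, so the real number could be higher, and this P value is not a false discovery rate. Still, neighbouring windows are correlated and we also demand twofold enrichment, so chance is an improbable explanation for most of 2,000.

We may conclude that roughly 2,000 promoter regions are reproducibly enriched in NME2 immunoprecipitates from A549 cells and are reasonable candidate targets, with a minority of false positives expected. That is the list we wanted. Whether NME2 contacts a given promoter directly or regulates its gene is a follow-up question.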